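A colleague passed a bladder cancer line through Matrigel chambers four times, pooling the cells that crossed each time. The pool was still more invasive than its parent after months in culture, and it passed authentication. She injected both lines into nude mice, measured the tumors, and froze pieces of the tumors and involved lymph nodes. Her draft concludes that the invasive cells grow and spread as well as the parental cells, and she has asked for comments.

The conclusion is premature. A pool can stay invasive for months while carrying many parental-like cells, and those cells can produce nearly every lesion. Authentication cannot tell the two apart. She should find a heritable difference, such as DNA content, and measure the selected cells' share of the injected batch. She should then compare it with their share of the human cells in each tumor and node, confirming ancestry with a copy-number marker. Only the populations recovered deserve credit. Until then, she can report that the pool formed tumors and that the responsible cells are unknown.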